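Anyone imaging calcium in neurons would assume that adding buffer does nothing. Yet sensitised neurons can respond to the liquid's movement. A cutoff based on buffer then climbs, and real drug responses go uncounted.

Fungal geneticists likewise trust a strain with a switchable gene to be normal until the gene is switched off. It can already be defective, so switching reveals only part of the gene's role. Both references have moved towards the effect being sought.

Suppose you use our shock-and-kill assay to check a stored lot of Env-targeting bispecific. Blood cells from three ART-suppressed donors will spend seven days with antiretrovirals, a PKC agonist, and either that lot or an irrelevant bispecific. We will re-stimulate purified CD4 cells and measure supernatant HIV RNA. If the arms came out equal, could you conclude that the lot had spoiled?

Your reference is itself treated, and whatever a reference accomplishes vanishes from the comparison. Like the buffer or the engineered switch, the agonist may get there first, and you could discard a good lot.

PKC agonist alone lowers re-stimulated RNA in some donors, perhaps half on limited evidence, possibly by depleting or desensitising responsive cells. Book replicate vehicle and agonist-only cultures for every donor. Before viewing the lot's results, flag donors whose agonist-induced drop exceeds replicate variation. Report everyone, but treat equal arms in a flagged donor as inconclusive about the lot.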